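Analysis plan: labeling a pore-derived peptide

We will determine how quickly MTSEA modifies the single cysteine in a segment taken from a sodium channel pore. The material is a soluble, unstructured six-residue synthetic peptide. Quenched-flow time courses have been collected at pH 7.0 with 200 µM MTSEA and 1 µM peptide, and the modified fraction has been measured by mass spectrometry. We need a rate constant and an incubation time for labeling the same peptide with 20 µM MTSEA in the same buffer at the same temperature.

Use the standard pseudo-first-order analysis and scale the time constant inversely with reagent concentration. Fit the modified fraction to A × (1 − exp(−t/τ)), where A is the plateau, and calculate k = 1/(τC) with C equal to 200 µM. Report k with its confidence interval as an apparent constant for total MTSEA at pH 7.0. At 20 µM, expect a time constant ten times longer, and incubate with fresh reagent for five of those longer time constants to reach about 99 percent completion. The reagent will still be in twentyfold excess.

Such scaling can fail in an intact channel, where reagent may bind and then wait for a slow rearrangement to uncover the cysteine. The time constant then approaches a floor, and prediction requires several concentrations and a fit of τ against 1/C with a free intercept. Our substrate is a short, unstructured peptide, with no pore to hold reagent and no fold to conceal the thiol. That limiting step is absent, so the bimolecular calculation is appropriate and no saturation term will be fitted.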